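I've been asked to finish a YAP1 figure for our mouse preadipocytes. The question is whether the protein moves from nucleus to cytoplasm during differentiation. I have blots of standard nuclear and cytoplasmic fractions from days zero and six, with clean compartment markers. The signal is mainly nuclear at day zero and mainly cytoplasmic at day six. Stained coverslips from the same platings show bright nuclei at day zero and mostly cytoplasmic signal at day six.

The day-zero YAP1 is nuclear on both blot and coverslip. Had it stained nuclear but blotted soluble, I'd suspect leakage during lysis and crosslink intact cells with DSP, as I would for measuring chromatin association through guanidine washes. Leakage varies unpredictably between labs, so the comparison matters, but ours agrees and I'm only asked about location. Ordinary fractionation will do. I'll calculate nuclear signal over nuclear plus cytoplasmic signal, corrected to equal cell equivalents, and check each replicate against its images. I'll report the shift without claiming complete recovery or chromatin binding.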